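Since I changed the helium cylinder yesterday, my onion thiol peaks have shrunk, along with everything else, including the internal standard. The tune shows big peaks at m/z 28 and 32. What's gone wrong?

You most likely have an air leak at the connection disturbed during the cylinder change. Those peaks are nitrogen and oxygen, and air in the source suppresses response, which explains why the internal standard fell too. Cool the oven, inlet and transfer line, keep helium flowing, and leave the filament off except for brief checks, since oxygen damages hot columns and filaments.

Check these in order:

1. The cylinder connection or a nearby fitting is leaking. Go over the regulator and supply line with an electronic leak detector, avoiding soap solution. Without a detector, cool the instrument, isolate the line at the GC and close the cylinder. A pressure drop over 15 minutes confirms a leak. Clean and reseat the connection, replacing any damaged seal or ferrule.

2. Air entered during the swap and wasn't purged. This is likely if the fittings are tight and the air signal is steadily falling. Purge the regulator and line upstream of the trap, then run a split flow of 100 to 200 mL/min for 20 to 30 minutes.

3. The new cylinder is contaminated or the wrong grade. Suspect this if the line holds pressure but air persists after purging. Check that it's at least 99.999% helium and try a known good cylinder.

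If none of those fixes it, replace the septum, then puff a little argon around the MS transfer line nut and vent valve while watching m/z 40. A jump locates the leak.

Once the supply is sound, check the oxygen and moisture trap, and replace it if it's spent or has no indicator. Aim for m/z 28 below about 10% of the calibrant's m/z 69, and 32 below a few percent, before heating up. Then condition the column, retune and run a standard. If response stays low with the air gone, inspect the filament and clean the source.

Rerun everything since the swap using fresh onion preparations, because the thiols won't have kept.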